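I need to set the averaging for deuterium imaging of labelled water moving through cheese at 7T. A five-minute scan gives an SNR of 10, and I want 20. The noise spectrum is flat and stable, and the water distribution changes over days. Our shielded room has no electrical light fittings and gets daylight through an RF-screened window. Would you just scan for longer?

Yes, scan for twenty minutes. SNR grows with the square root of averaging time, so doubling it takes four times as long, and your sample will barely change meanwhile. In an electrically lit room, I would first compare the noise with the lighting breaker off, because drivers can remain powered and interfere after the lamps go dark. Your room uses daylight, so there is no lighting circuit to isolate. Keep the RF door shut, leave the coil, voxel size and receiver settings unchanged, and quadruple the number of averages.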